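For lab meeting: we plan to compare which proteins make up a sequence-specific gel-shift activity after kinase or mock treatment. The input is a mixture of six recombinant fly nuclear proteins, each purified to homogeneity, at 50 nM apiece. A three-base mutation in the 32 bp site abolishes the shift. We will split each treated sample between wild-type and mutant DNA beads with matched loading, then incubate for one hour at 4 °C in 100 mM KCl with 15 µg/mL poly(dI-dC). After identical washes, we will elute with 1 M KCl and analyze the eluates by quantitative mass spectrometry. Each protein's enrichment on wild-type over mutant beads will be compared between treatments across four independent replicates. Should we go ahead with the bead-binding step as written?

The main thing to settle is whether your kinase and mock samples will still differ in phosphorylation, and in little else, after an hour with the beads. In a nuclear extract, phosphatases could erase that difference while wild-type versus mutant enrichment still looked excellent. Your proteins are purified to homogeneity, so there is no plausible phosphatase source and no need for inhibitors. Purity also makes proteases, nucleases and unrelated DNA-binding competitors unlikely.

Kinase and ATP may carry over, but each treated sample is split between both bead types, so neither bead sees a different input. Matched loading and identical washes remove the other obvious sources of false specificity. Phosphorylation could itself alter nonspecific DNA binding and move the ratio through its denominator, but your mutant-bead eluates measure that directly.

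Could the binding conditions lose the complex? An hour in the cold at 100 mM KCl is mild, and 50 nM protein should support a typical high-affinity, sequence-specific interaction. The poly(dI-dC) is a moderate dose of competitor that such a complex should tolerate. A weak partner could wash off, so your result will describe stably associated proteins, which suits an activity that survives electrophoresis.

Could the mutant beads bind the complex just as well and hide it? The three-base change abolishes the shift, which ties this control to the very activity you want to identify. Recovery is unlikely to be limiting either, since 1 M KCl disrupts most protein-DNA binding regardless of phosphorylation.

Yes, go ahead with the bead-binding step as written. I am fairly confident that stable components will be enriched on wild-type beads, and that four independent replicates will reveal a substantial kinase-dependent change if there is one.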